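Imaging a fluorescent lamin is meant to reveal whether it joins the meshwork lining the nucleus. I read today that a lipid anchor can hold a poorly assembling mutant at the rim and apparently keep it from moving. Both location and mobility then look normal, although assembly is faulty.

My other reading concerned bacteria that insert phosphoserine at a stop codon. In strains without the termination factor RF1, failed insertion puts in an ordinary amino acid, so plenty of full-length protein appears with little phosphate. In each case, something else produces the sign of success.

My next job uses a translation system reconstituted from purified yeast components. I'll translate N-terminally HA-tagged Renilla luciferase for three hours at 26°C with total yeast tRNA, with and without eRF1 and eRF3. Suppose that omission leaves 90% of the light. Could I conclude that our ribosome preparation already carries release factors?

That inference assumes that only normal termination can yield active enzyme. But light, like rim fluorescence or protein yield, doesn't record its own history. A mismatched tRNA could stand in at the stop codon, much as it does in those bacteria. I would then credit the light to contamination, and perhaps discard good ribosomes.

So I couldn't conclude that. In a purified human system incubated for hours, luciferase activity can largely survive omission of both factors, apparently by readthrough, with dependence showing as longer products. Even there results are mixed, and for yeast it's only my suspicion.

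To check, I'll blot both reactions for HA, with and without RNase A, and inspect whole lanes. Longer bands that appear on omission and resist digestion would suggest extended chains. Separately, I'll blot a reaction's worth of each cell-derived component for both factors, beside standards diluted to one fiftieth of the working dose.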